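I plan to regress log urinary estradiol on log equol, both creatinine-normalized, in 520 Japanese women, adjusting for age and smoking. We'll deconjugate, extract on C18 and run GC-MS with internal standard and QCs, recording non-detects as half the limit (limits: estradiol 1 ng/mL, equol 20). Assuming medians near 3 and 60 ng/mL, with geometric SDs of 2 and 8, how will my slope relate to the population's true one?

I first need to know how much gets substituted. Assuming lognormal distributions, about 30% of equol values and 6% of estradiol values fall below their limits.

Could half the limit distort the slope? The equol non-detects have a true geometric mean near 5 ng/mL, so assigning 10 pulls them inward, compressing the predictor and steepening the slope by roughly 12%. Estradiol non-detects average about 0.75, so assigning 0.5 stretches the outcome and adds roughly 6%. These effects mainly scale an existing association. A true slope of 0.05 would become about 0.06, a shift smaller than the standard error of roughly 0.017.

I also wonder about the shared creatinine denominator. It corrects dilution, but differences in creatinine excretion move both ratios together. A residual log SD of roughly 0.2 to 0.25 would contribute about +0.01. That is already part of the population's creatinine-normalized slope, so it matters only if you interpret a tiny positive association biologically.

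For an approximately linear relationship, I expect your slope to track the true one, with the same sign on average and a magnitude roughly 15 to 20% larger. Substitution is unlikely to manufacture or hide an association. If the exact magnitude matters, I would use a model treating both analytes as censored.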